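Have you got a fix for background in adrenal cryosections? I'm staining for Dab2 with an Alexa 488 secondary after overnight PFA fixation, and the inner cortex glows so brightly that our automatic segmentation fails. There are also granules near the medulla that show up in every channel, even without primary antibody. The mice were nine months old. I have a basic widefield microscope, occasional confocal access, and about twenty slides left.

This sounds like lipofuscin, which accumulates near the corticomedullary boundary in older mice and fluoresces in every channel. I'd quench it with TrueBlack and move Dab2 to an Alexa 647 secondary. The diffuse glow probably comes from the steroidogenic cells themselves plus overnight fixation, and it should be much weaker in far red. Check that your widefield has a Cy5 filter set and suitable illumination, and use Alexa 594 if it doesn't.

After the secondary and washes, apply the original TrueBlack, diluted to 1X in 70% ethanol, for about 30 seconds. Rinse three times in PBS and mount in an aqueous antifade medium. Keep the sections wet and avoid detergent afterwards, since it strips the quencher. The cheaper alternative is filtered 0.1% Sudan Black B in 70% ethanol for 10 to 20 minutes, although it can add its own red and far-red background and may pair better with your existing 488.

Spend just two slides on the pilot, using a hydrophobic pen to separate sections. Quench one slide and leave the other untreated, with a fully stained section and a no-primary section on each, then image at identical settings. If you have a spare section, omit both antibodies. Glow that persists there is autofluorescence, whereas background that needs the secondary calls for a cross-adsorbed antibody, or mouse-on-mouse blocking if your primary was raised in mouse.

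You may also be able to rescue your existing images. Dab2 marks the glomerulosa, so restrict segmentation to a generous band beneath the capsule before calculating the threshold. Use the same rule for every animal, and make the band wide enough to include any expanded zone. An image from an unused channel lets you mask the remaining granules.

If that still isn't clean, use your confocal time for spectral unmixing, if available, or switch to HRP and DAB with a peroxidase block. For future glands, fix for two to four hours at 4°C.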